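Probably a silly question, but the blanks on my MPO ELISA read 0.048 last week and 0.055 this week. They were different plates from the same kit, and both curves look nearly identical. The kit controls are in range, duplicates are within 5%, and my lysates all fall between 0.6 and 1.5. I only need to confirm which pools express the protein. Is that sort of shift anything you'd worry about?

That shift wouldn't worry me at all. A difference of 0.007 is ordinary variation between plates, and it's tiny beside your lowest lysate at 0.6. Your matching curves, controls and tight duplicates all show that the assay is behaving.

Subtract each plate's own blank and go ahead with calling your expressing pools.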